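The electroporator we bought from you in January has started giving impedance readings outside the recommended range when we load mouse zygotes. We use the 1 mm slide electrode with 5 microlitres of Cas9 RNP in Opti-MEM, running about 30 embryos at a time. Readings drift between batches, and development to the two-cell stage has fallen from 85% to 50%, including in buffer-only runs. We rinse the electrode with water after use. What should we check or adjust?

The likeliest cause is inconsistent drop volume or evaporation, followed by residue on the electrode. In 5 microlitres, small changes alter both impedance and the conditions the embryos experience. The poor buffer-only results make the RNP an unlikely culprit.

First, measure several fresh 5 microlitre drops of Opti-MEM without embryos, reading each immediately and again after two minutes. Consistent, in-range initial readings point to loading or evaporation, while erratic ones point to the electrode or leads. Then work through these fixes:

- Use a fresh drop for every batch and pulse within about 30 seconds. Wash embryos through Opti-MEM three times and transfer them with minimal carryover. Adding liquid lowers impedance and removing it raises it, so adjust into the manual's range just before pulsing.
- Inspect the electrode under a stereomicroscope, since water alone can leave protein and oil behind. With it disconnected, clean gently as the manual allows, typically with mild detergent, thorough ultrapure water rinses and 70% ethanol, then dry it completely. Replace it if it is pitted, lifting or leaking.
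- Open fresh Opti-MEM and keep aliquots tightly capped, because it turns alkaline in air.
- Reseat the leads and try a spare cable. Readings that jump when the cable moves indicate a bad connection.

Once readings are stable, split one batch of zygotes into untouched, loaded but unpulsed, and buffer-only pulsed groups of about 20 each. Poor development in all three implicates the embryos or culture. Losses in both loaded groups suggest the buffer, handling or residue, while losses only after pulsing suggest electrical damage. In that case, confirm that the saved programme is unchanged and try a poring voltage 10 to 20% lower, rechecking editing efficiency.

If a new electrode and cable still give unstable readings, pause embryo work and request a service check, asking about warranty cover and a loan unit. Include the serial number, pulse settings and your logged impedance and current readings.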